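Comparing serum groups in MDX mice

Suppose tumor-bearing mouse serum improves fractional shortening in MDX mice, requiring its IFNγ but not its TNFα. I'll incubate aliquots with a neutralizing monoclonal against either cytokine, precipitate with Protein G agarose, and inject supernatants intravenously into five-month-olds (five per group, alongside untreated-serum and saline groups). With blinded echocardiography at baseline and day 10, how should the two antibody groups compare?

Each monoclonal binds its cytokine, and Protein G removes the complex along with free antibody. The supernatants should therefore differ mainly in which cytokine is missing.

One concern is that endogenous serum IgG competes for Protein G, leaving some monoclonal behind. Any cytokine remaining bound to it would still be neutralized, so incomplete capture would not readily restore activity. Residual antibody could act on the recipient's own cytokines, but changing cardiac function would probably require something approaching a systemic treatment dose. Carryover from a bead-cleared aliquot should be far below that.

The beads also remove endogenous IgG and may dilute the serum, neither of which happens to the untreated control. To erase the contrast, this handling would have to remove most of the activity from the anti-TNFα aliquot too. Protein G does not appreciably bind free IFNγ, and nothing here suggests that the benefit requires IgG, so modest losses are more likely.

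At day 10, mice given IFNγ-depleted serum should show little or no gain in fractional shortening, resembling the saline group. Mice given TNFα-depleted serum should improve about as much as those given untreated serum, and so should outperform the anti-IFNγ group.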